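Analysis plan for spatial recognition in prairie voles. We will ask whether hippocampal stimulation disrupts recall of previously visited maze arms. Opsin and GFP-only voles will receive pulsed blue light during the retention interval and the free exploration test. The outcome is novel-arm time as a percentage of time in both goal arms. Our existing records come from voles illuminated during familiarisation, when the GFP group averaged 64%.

The existing mean will not serve as the baseline. Opsin-free mice can tolerate familiarisation light yet lose their preference when illuminated through retention and testing, perhaps because flashes distract them. Since that evidence is narrow and concerns another species, we will provisionally assume 50–55% and measure the value in voles.

Tethered GFP voles, with covered implants and prior exposure to flashes outside the maze, will be assigned to no light, familiarisation light, or retention-plus-test light. The main study will begin only if the last group's 95% confidence interval lies above 50%. Failing that, we will consider object recognition, which measures a somewhat different ability.

That group will also supply the mean and SD for n = 16 × SD²/[f × (mean − 50)]², the approximate number per group for 80% power at two-sided 5%. Here f is the proportion of preference we expect to abolish.

The final analysis will compare controls with 50% before comparing groups. Chance performance in both will be reported as assay failure, supporting neither impaired nor preserved recall.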